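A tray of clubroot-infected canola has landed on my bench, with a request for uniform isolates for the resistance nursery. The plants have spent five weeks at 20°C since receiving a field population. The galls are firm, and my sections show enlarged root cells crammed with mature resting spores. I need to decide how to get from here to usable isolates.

Those packed cells are still intact, and each is a ready-made inoculum. Grinding would pool them, leaving me to pick single spores that seldom infect. One cell's contents usually take, and usually yield a nearly pure isolate despite the number of spores.

After saving parental tissue, I'll digest chopped gall in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, gently shaken in room-temperature darkness. I want sharply bounded cells with no partitions or leakage, washed drop by drop until free spores disappear. Each gets about 12 minutes of gentle bead vortexing in 100 µL of water, then five weeks on three six-day-old susceptible seedlings.

The evidence comes from just one laboratory, so I'll check every isolate with markers mixed in the parent, then sequence both to 40×. With depth at least 10 and minor-allele frequency at least 5%, no more than about 1% of called SNPs should be mixed. Otherwise I'll re-isolate. The nursery gets several verified isolates, since one cannot represent a field.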